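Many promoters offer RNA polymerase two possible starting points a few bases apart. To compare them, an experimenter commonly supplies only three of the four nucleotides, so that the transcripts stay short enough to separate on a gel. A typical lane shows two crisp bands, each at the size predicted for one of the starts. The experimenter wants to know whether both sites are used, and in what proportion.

The longer band does not by itself prove upstream initiation. Impure stocks or misincorporation can let polymerase continue to the next position requiring the absent nucleotide. Tabulate stop minus start for both starts and the first few stops. If a downstream product matches the upstream length, it could account for any part of that band, including all of it. Leak rates are not well established, so measure your own.

Repeat the reaction with the downstream initiating nucleotide labeled at its γ phosphate, which survives only at the 5′ end. Use no phosphatase, and control for kinase activity with inactive enzyme. Label in the longer band reveals read-through. Call the long-to-short signal ratio r.

In an otherwise identical body-labeled reaction, let S be the short band's signal per labeled phosphate. Then downstream RNA is D = S(1 + r), and upstream RNA is U = (long-band signal − rSn)/m, where n and m count labeled phosphates in read-through and upstream products. With similar turnover and negligible further leakage, the upstream proportion is U/(U + D).

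When both starts use the same nucleotide, map longer transcripts by primer extension instead. Lacking either test, present the apparent proportion as an upper bound.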